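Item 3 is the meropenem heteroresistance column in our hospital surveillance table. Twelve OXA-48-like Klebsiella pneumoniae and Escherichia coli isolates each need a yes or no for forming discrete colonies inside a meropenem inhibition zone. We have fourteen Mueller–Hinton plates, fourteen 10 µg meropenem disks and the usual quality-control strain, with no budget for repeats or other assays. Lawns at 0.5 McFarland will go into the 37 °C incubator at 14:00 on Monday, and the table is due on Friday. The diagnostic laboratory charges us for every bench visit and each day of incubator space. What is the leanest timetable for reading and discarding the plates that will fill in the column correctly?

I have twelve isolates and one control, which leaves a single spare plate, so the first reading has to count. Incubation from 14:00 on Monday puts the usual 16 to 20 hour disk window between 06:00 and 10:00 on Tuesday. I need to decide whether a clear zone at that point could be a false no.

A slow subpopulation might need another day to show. The table is not due until Friday, so I have time to allow for that. What would it cost? Moving my only reading to Wednesday adds one day of incubator space and no visits, whereas a plate thrown away too soon leaves an error I cannot correct. And the speed at which these species form a lawn tells me little about a minority struggling in meropenem.

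That makes waiting sensible, but it does not supply an endpoint. For that I must rely on what has been found experimentally in OXA-48-like isolates, since it cannot be worked out: zones that look clean overnight sometimes contain colonies by about 40 hours. How often is poorly established, and only reading my plates at both times would show which behave this way. The column does not need that distinction.

Leave the plates until Wednesday at 08:00, about 42 hours, then record the twelve calls and discard them in one visit. This reduces the risk of a false no. Because meropenem can fade in warm agar, incubate the control alongside and confirm that its zone is still free of colonies.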